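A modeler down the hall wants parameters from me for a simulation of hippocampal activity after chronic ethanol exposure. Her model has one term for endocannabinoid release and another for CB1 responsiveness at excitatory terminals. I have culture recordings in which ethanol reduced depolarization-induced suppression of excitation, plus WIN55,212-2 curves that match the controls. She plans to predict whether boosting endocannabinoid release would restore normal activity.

A quick answer would fix CB1 responsiveness at normal and assign the entire loss to release, building a successful rescue into her model. My data cannot support that split. An agonist as strong as WIN may show no change in potency or maximum when CB1 barely answers endogenous signals, likely thanks to spare receptors.

I need ethanol and control sister cultures tested with 2-AG, from around 0.1 to 10 µM, and THC, from around 0.01 to 1 µM. Added 2-AG sidesteps release, while THC's partial agonism makes lost function visible. I will hold stimulation at 0.1 Hz to preserve THC's effect, compute 100 × (1 − drug amplitude/baseline amplitude), and fit logistic curves.

If both responses weaken, her responsiveness term must change, using the 2-AG EC50 and maximum. Before sending those, I will check that a submaximal 2-AG deficit persists with breakdown blocked by 1 µM JZL184. If neither weakens, lowering release is reasonable.

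This masking is thinly documented and not seen consistently elsewhere, so she should run both versions until I have checked our cells.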